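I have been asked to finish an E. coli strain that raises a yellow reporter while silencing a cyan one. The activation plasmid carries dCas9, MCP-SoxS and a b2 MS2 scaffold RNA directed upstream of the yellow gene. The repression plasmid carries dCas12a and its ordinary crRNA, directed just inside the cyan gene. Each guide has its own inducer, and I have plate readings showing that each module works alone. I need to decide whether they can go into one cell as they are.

The usual approach is to combine the working modules with their guides unchanged. Its flaw appears when both guides load into one pool of dCas9. A plain sgRNA then seems to outcompete the MS2 scaffold RNA and can suppress most activation, even without a target. In that setting I would put the same MS2 scaffold on both guides, since it still represses downstream of a promoter.

Here, though, repression uses dCas12a. Its crRNA does not load into dCas9, and the scaffold RNA does not load into dCas12a. Neither guide can take the other's protein, so I have no reason to redesign them. Moving the cyan spacer onto a Cas9 scaffold would only create a shared pool. I will combine the modules as they are.

First, I will confirm that the plasmids have compatible origins and different selection markers, and transform both into the reporter strain.

Second, I will grow replicate cultures with neither guide induced, each induced alone and both induced, starting at the inducer levels that already work.

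Third, I will read both colours and optical density at a comparable growth stage. I will subtract the medium blank, divide fluorescence by density and correct for autofluorescence using cells without reporters.

Fourth, I will compare each reporter with its uninduced level. Yellow should rise with the scaffold RNA and cyan should fall with the crRNA, whether or not the other guide is present.

Finally, I will repeat the induction with a crRNA that has no binding site. Reports on interference between guides are mixed, and this is a cheap way to check independence in my own strain. I expect yellow to hold steady. If it falls along with growth, I will look at ordinary expression burden. Otherwise, the strain is ready to use with its original guides.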